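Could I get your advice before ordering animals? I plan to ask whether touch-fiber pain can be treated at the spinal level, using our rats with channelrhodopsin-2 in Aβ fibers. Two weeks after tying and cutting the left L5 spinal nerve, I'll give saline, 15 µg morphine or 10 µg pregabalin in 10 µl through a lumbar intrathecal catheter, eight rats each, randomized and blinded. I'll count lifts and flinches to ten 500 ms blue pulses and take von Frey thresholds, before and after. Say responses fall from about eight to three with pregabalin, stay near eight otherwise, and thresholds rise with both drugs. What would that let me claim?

You could claim that spinal pregabalin reduces Aβ-evoked pain-like responses after nerve injury, while morphine, at a dose that relieves von Frey hypersensitivity, does little to them.

My first thought is whether the pregabalin rats might just be too sleepy or clumsy to withdraw. But 10 µg in a roughly 250 g rat is about 0.04 mg/kg, hundreds of times below the systemic doses that sedate. It is more concentrated around the lumbar cord, of course, but this is still a modest intrathecal dose, and motor trouble generally takes considerably more. Impairment is an unlikely explanation for losing five of eight responses.

The rest fits together well. Saline covers the injection and repeat testing, and morphine's effect on thresholds shows that it reached the cord and worked. The split also makes sense, since spinal opioids suppress nociceptor input much more effectively than Aβ input, and filaments can recruit both.

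Compare the before-to-after changes between groups, and keep the morphine conclusion to the dose tested. I'd order the animals.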